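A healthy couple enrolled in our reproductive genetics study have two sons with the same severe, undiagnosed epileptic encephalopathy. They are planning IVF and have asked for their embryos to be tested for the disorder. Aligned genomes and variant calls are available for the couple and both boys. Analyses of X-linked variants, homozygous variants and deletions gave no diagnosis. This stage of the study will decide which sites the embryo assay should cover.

Draw candidate targets from the boys first, taking every gene where they share at least two rare heterozygous coding or splice-region variants. The couple's genotypes will then serve for phasing and ranking. Making them an entry requirement would let one overlooked parental allele hide the gene the assay needs. Wherever a shared variant lacks a call in either parent, particularly beside a repeat, we will inspect both parents' reads before deciding. Matching alternate reads favor transmission, and inadequate depth keeps the candidate open. Assay design will await Sanger-confirmed segregation and clinical classification.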